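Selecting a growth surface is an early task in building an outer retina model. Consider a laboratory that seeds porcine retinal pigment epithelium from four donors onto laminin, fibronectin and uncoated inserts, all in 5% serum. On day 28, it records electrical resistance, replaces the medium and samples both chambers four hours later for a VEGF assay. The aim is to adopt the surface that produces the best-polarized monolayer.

The choice should rest on the location of a membrane protein such as bestrophin-1 (BEST1). Although VEGF is normally secreted mainly basally, a four-hour collection from coated inserts can show no bias, or an apical one, even when the cells are correctly polarized. A VEGF ranking may therefore favor the uncoated surface unfairly. Retention of VEGF by the coating is a possible but unproven explanation.

Fix the membranes, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×. Measure each side separately and calculate:

Polarity index = (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area).

An index above one indicates correct orientation. Order the three surfaces by their mean across donors, and confirm that the leader has continuous junctions, circumferential actin and few mesenchymal cells. Differences within donor variation count as ties, which are settled by resistance, morphology and culture success. VEGF provides supporting evidence only, preferably from a volume-corrected collection of about 24 hours.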